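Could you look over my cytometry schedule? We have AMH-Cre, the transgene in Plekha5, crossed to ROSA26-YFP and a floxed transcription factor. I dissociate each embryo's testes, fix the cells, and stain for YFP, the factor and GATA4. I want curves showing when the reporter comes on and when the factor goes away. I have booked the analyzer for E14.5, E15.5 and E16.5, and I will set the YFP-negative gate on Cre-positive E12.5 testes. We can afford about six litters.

Move the whole series earlier and change your gating control. This driver can turn on the reporter in essentially all Sertoli cells by E12.5, and the target protein can be gone a day later. The familiar E14–15 date means only that recombination had occurred by then. Your schedule could miss both transitions, and your gate could classify recombined cells as negative.

1. Set the YFP gate on stage-matched Cre-negative littermates. Also include Cre-positive reporter embryos with wild-type target alleles, which show labeling and normal protein levels without knockout effects.
2. Spend the first litter on E12.5. If labeling is already complete, go earlier, because no later sample can reveal onset.
3. Aim for E11.5, E12.5 and E13.5. Sex E11.5 embryos by PCR, since cords have not formed. Use E14.5 to confirm loss, and extend further only while protein persists.
4. Section one gonad per embryo. GATA4 also marks other somatic cells, and dissociation removes positional information, so the YFP-positive share of GATA4-positive events will understate Sertoli labeling. On sections, use GATA4 or WT1 plus position within cords, excluding the PAX8-positive rete testis. Avoid depending on SOX9 or AMH, which can fade after some deletions.
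5. For each embryo, calculate YFP-positive Sertoli cells divided by all Sertoli cells from the sections. From cytometry, calculate protein-negative YFP-positive cells divided by all YFP-positive cells.
6. Sort some fetal YFP-positive cells and confirm target excision by PCR. Labeled cells that retain protein at E12.5 may simply not have cleared it yet.
7. Report each transition as an interval between stages. If your earliest sample is fully labeled, say "by" that stage.

The early timing rests on limited imaging evidence, and results elsewhere are mixed. E11.5 is not a proven negative and your protein may be more stable, so check both before committing the remaining litters.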